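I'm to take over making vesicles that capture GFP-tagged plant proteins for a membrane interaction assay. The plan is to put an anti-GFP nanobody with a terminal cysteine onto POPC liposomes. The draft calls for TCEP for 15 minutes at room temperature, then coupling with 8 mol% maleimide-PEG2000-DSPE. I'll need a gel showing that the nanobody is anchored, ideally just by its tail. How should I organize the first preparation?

The TCEP step deserves most of my attention. I want the tail cysteine free, but the nanobody also has a disulfide inside its fold. The draft's conditions give an unexpectedly heavy conjugate with an anti-MET nanobody on DPPC/cholesterol, quite possibly because that bond opens and both cysteines pick up PEG-lipid. Merely seeing a shift would therefore be a weak test of my product.

I can't assume that an anti-GFP nanobody on POPC will do the same. The basis is one protein and a qualitative reading of gels, and I don't know whether the heavy form would capture its target any worse. A small pilot will show whether I get it.

I'll begin with one batch of vesicles containing 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE. That keeps total PEG the same and, in the anti-MET system, looks more like single attachment. I won't go to 1 or 2 mol%, since that costs coupling efficiency.

Next I'll split the protein into three portions and give each a 200-fold molar excess of TCEP. One gets 5 minutes at room temperature, one gets 15 minutes on ice, and one gets the draft's 15 minutes at room temperature. I'll stagger the starts so that each can be desalted on time, then couple equal amounts to the vesicles.

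All three go on SDS-PAGE beside free nanobody. One PEG-lipid should add about 3 kDa, and a dimer should run near twice the protein's mass. I'm looking for an additional conjugate above the expected one. I won't assign it a lipid count, because PEG makes apparent sizes unreliable.

If no lane has it, the draft's reduction can stand. If its share is similar everywhere, I'll reduce even more gently and look into migration effects or amine side reactions. If it gains share in the long, warm sample, I'll make the assay vesicles with the mildest treatment that anchors the protein well.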